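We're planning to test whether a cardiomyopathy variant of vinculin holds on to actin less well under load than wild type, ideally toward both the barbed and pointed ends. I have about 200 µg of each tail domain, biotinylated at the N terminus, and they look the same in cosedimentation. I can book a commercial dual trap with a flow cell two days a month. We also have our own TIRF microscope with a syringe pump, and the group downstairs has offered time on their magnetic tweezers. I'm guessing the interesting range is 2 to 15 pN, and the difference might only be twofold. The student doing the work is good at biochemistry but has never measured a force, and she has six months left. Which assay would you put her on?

I'd put her on a bead assay under flow on your own microscope. A twofold difference needs many events and repeat days, and twelve trap days leave a beginner little room to learn.

Anchor polarity-marked, phalloidin-stabilised actin along a passivated channel, using NEM-myosin to keep biotin off the surface. Coat 2.8 µm streptavidin beads sparsely with tail, flow them across, and time their pauses, sorting by filament polarity. In a channel 2 mm wide and 0.1 mm high, start around 1 to 10 µL/min with a glass syringe. Your protein supply is ample.

Check that uncoated beads rarely stop and that diluting the tail reduces pause frequency without changing duration. Then run both proteins on the same days, blinded, at three or four flows, aiming for 100 to 200 events per condition and direction. Leverage makes bond tension several times the drag, so absolute forces will be approximate, but both proteins share that error.

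Give her six weeks to see wild type holding longer toward the pointed end, as published. If she can't, move to the magnetic tweezers, which become first choice if they already pull sideways, image fluorescence and come with a tutor. Save the trap for confirming the key result at calibrated force with an experienced operator.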